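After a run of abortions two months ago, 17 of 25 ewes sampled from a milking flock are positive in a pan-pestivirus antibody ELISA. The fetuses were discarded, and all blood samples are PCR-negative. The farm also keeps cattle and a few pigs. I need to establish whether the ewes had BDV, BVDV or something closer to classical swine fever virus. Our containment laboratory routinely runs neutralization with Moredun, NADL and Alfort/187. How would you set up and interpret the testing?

Put genotype 2 classical swine fever virus (CSFV) on the very first plates, preferably both Diepholz and Catalonia01, next to your genotype 1 Alfort/187. Ewes that have had the CSFV-related ovine pestivirus can show titers in the thousands against genotype 2 while their Alfort/187 titers sit below those against BDV. Your routine set would probably call that border disease and give you no reason to look further.

Then proceed in this order.

1. Fill out the panel with NADL for BVDV-1, a BVDV-2 strain, Moredun and a BDV circulating in your area. Include the ovine pestivirus if a reference laboratory can supply it.
2. Test the 17 sera against all strains concurrently. Carry dilutions beyond 1:30,000 where necessary to reach an endpoint.
3. Reduce each ewe's results to one number per species by choosing the highest. Do not pool or average the CSFV genotypes.
4. Calculate the leading species' titer divided by the runner-up's. Four or more marks the closest match, but make a flock diagnosis only if the ewes agree.
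5. Treat a genotype 2 lead of at least fourfold over BDV and BVDV as suspicion of a CSFV-related ovine pestivirus, even with Alfort/187 near the bottom. Call the veterinary authority promptly, especially with pigs on site. The titers do not prove swine fever, but it must be excluded.
6. Reserve a probable BDV diagnosis for sera in which BDV surpasses the genotype 2 strains too.
7. Run a CSFV E2 blocking ELISA for supporting evidence, expecting either CSFV or its relative to make it positive. Have the farmer submit any further placentas, fetuses or weak lambs, and sequence the RNA, because a 5′ untranslated region CSFV PCR can cross-react.

Experience with this pattern is slight and covers only subgenotype 2.3 test strains. Its specificity is untested, and additional exposure from the cattle could blur it, so let a sequence have the last word.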